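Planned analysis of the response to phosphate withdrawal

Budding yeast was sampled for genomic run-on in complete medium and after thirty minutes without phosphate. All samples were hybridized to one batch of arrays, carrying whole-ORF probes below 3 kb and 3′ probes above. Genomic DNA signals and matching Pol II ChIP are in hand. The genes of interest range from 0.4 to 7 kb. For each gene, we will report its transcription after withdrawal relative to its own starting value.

Run-on's excess decline with ORF length matters when different genes are ranked against one another. That calls for subtracting the gap between run-on and ChIP length curves within each probe design. Here, each gene is compared with itself. Its length and probe are identical in both samples, so a constant bias cancels in the ratio.

We will therefore proceed without a length correction. We will divide by each membrane's genomic DNA signal, normalize between samples as usual, and report log2(withdrawal/starting value) for each gene, with uncertainty estimated from replicates.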